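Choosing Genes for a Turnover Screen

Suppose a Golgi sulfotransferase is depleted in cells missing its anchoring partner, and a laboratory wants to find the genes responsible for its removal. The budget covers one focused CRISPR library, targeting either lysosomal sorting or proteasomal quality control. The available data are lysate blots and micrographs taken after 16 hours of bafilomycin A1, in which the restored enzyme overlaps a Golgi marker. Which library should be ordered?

First establish whether the enzyme reaches lysosomes in the absence of bafilomycin, by blotting isolated lysosomes from untreated and protease-inhibited cells. The existing micrographs cannot guide the purchase. Prolonged loss of acidification can preserve a poorly retained protein in the Golgi, apparently by preventing its departure, and so make a lysosomal substrate look like something else.

Grow two sets of each genotype. Supply dextran-coated magnetite for 24 hours, followed by 24 hours in magnetite-free medium. One set receives E64d, leupeptin and pepstatin A for the 24 hours before harvest. After detergent-free homogenization, apply the postnuclear supernatant to a magnetic column and assess the captured material for Golgi and endoplasmic reticulum contamination.

Run the fractions beside untreated lysates, preferably detecting an endogenous tag on the cytosolic tail. Retain the small proteins and use long exposures, because a membrane stub may be all that remains. Express each precursor, mature and fragment band relative to a lysosomal membrane marker.

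Stain both sets as well, taking background from cells that lack the sulfotransferase. For these and the earlier images, report Golgi and lysosomal intensities as separate fractions of the cell total. Test whether bafilomycin diminishes the fragments, consulting the images to help distinguish failed arrival from failed digestion. For an enzyme that is normally cleaved, repeat the isolation while inhibiting the processing protease, which shows whether that protease belongs in the screen.

Choose the lysosomal sorting library if mutant lysosomes hold more enzyme than wild-type lysosomes along with fragments, or if the inhibitors uncover such an excess. Mere presence is insufficient, since around a tenth of a mature enzyme may be lysosomal normally. Conversely, active digestion can depress the untreated mutant signal below normal.

Both the apparent exit block and the response to inhibitors depend on the cell line. A negative outcome therefore calls for independent evidence before the proteasomal library is bought.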